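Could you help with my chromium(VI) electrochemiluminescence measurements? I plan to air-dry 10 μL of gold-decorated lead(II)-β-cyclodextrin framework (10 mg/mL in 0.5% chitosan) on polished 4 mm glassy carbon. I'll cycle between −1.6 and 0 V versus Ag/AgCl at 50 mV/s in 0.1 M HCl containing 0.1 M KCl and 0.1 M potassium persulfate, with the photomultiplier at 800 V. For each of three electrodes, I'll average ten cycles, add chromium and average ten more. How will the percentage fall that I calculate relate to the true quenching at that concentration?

Let's write down what differs between our two averages. The second has chromium, but its film has also had ten more cycles and longer in acid. Taking a ratio cancels differences in loading between electrodes, but it cannot cancel changes over time.

Would our film hold steady? Uncrosslinked chitosan dissolves in 0.1 M HCl, and acid attacks the lead–alkoxide bonds holding the framework together. At −1.6 V we can also reduce lead(II) and evolve hydrogen, especially on gold, with bubbles loosening the softened coating. Fading is therefore likely, and all three electrodes would share it.

How much would matter? If we retain a fraction r of the emission without chromium, and true quenching is q, we measure 1 − r(1 − q). As an illustration, 10% fading turns 20% quenching into 28%, but 80% into only 82%. Modest drift could dominate at low concentrations.

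So we should expect the percentage fall to overstate true quenching, by an amount that needs measuring. We run matched electrodes through the same twenty cycles and pause, adding chromium-free solution, to obtain r. Then we calculate q = 1 − (after/before)/r. If those blanks stay flat, the raw percentage stands. If they fade steeply, we need a more stable film or milder conditions.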